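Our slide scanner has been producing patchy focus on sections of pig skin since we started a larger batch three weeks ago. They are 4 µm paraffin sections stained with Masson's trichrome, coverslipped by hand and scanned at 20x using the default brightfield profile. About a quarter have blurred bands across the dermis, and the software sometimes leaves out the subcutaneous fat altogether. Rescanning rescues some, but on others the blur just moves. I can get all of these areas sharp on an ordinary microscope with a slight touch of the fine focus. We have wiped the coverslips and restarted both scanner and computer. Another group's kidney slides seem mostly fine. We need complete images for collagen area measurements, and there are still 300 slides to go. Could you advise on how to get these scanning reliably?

Most likely the sections are uneven and the default focus map is too sparse to follow them. Pale fat is being missed separately, by tissue detection. Test these in order on ten failed slides:

- Draw the scan area manually to include the fat, and add focus points every 1 to 2 mm on solid tissue.
- If bands persist, check for tilted coverslips or soft mountant. Remount with less medium and cure flat for 48 hours.
- For stubborn slides, use extended focus, starting with five planes 1 to 2 µm apart. Recut any with lifted or folded dermis.

Save the successful profile and check each batch before measuring. Extended focus can alter measured collagen area, so use it throughout or confirm that it agrees with good single-plane scans.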